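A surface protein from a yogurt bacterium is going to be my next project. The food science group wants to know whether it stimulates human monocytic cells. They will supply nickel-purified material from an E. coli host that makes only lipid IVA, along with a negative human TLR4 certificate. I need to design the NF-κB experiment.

I can't rely on that certificate. Protein from this host can pass and still strongly stimulate THP-1 reporters given extra TLR4, MD2 and CD14. I'll use those, since the parent line responds faintly despite good sensitivity to synthetic TLR2 ligands.

Polymyxin B resin removes much of that activity, though this is established only for one cobalt-purified protein on one clone. I'll therefore test our nickel preparation with and without treatment, at equal protein concentrations. If it's active, the resin stays in. If treatment leaves activity, I'll request a mammalian-made version to exclude host background.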